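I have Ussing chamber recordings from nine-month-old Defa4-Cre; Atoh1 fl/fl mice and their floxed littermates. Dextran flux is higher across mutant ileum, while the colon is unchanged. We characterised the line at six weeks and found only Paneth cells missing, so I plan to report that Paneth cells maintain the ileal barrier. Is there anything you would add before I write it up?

Repeat that characterisation at nine months. As these mice age, secretory loss extends beyond Paneth cells in the small intestine but spares the colon, so an ileum-only defect need not be a Paneth-only defect. Timing is poorly documented, which makes your own tissue the test. Stain for MUC2, chromogranin A and lysozyme, checking the first two on each mouse's colon, and compare counts per crypt-villus unit with littermates. If several lineages are depleted, report small intestinal secretory deficiency, and repeat the recordings in validated young mice to test your Paneth claim.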